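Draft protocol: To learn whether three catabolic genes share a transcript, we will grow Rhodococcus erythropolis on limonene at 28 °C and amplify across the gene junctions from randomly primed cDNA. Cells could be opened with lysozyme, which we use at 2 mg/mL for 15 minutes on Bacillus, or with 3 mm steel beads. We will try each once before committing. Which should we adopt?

Comments: The enzyme enters this contest at a strength chosen for another organism. Targets differ in how much treatment they need, and one that gets too little looks just like one that cannot respond. In bacterial gene editing, weak guides can give no deletions under mild Cas9 induction, probably for lack of Cas9, yet some work after a much stronger pulse.

Your waxy cells are the demanding target here. The trial could wrongly eliminate lysozyme and leave you with steel beads, which mostly give damaged RNA or none, probably through shearing. Broken transcripts could then make linked genes appear separate.

Choose lysozyme, because a high dose reliably opens Rhodococcus despite its mycolic acid envelope.

1. Collect about 10 mg of wet cells and remove all liquid.
2. Incubate in 100 µL of 40 mg/mL lysozyme, without detergent, for one hour at 37 °C.
3. Add the lysis buffer of a silica column kit and purify. TRIzol is unlikely to give intact RNA here.
4. Look for distinct 23S and 16S bands on a gel.
5. Treat with DNase, and amplify each junction with and without reverse transcription.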